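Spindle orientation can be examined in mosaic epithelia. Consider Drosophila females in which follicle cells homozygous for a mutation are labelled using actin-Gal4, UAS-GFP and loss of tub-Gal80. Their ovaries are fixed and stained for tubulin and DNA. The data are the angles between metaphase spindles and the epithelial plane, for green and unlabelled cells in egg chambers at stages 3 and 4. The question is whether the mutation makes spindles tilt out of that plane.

The comparison depends on GFP reporting genotype. With this driver, that becomes doubtful from stage 6 onward, when follicle cells retaining Gal80 can turn green and dilute a phenotype. These chambers are at stages 3 and 4, so score the green cells as mutant and proceed with the ordinary analysis.

Express each angle between 0 and 90 degrees, with 0 meaning parallel to the epithelium. Include only spindles with both poles visible, and apply the same rule to both groups. Where possible, measure with the GFP channel hidden and assign genotype afterwards.

Plot the full distributions for green and unlabelled cells, since a defect may broaden the spread as well as shift the centre. Cells from one female are not independent replicates, so compare the groups within females or use a model that accounts for that grouping. Report the difference with its confidence interval and the numbers of spindles, chambers and females.

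A shift towards larger angles in green cells supports a role for the gene in keeping spindles planar at these stages.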